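D-serine cannot feed a yeast cell that needs its mirror image, L-serine. That makes it an attractive control for testing whether the nutrient lengthens life. At high doses, however, D-serine lengthens life somewhat too, by an unknown route, and the nutrient's advantage looks smaller beside it.

Neuroscientists who control brain cells with light also illuminate mice whose cells cannot respond. Yet light during a maze test can wipe out these animals' usual interest in new places, perhaps by distracting them, so a real memory deficit has nowhere to show. The mechanisms need not be related: each yardstick has shifted towards the thing being measured.

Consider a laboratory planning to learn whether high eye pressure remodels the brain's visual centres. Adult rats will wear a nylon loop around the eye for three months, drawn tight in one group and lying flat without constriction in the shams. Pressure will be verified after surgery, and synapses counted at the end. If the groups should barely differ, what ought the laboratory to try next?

Once again, the untreated state is represented by subjects that have had something substantial done to them, and a small difference may mean that both groups changed. The flat loop, like D-serine, passes one test of inactivity: it causes no immediate pressure rise. But within three to five weeks it can produce lasting hypertension, even after the eye stops growing, apparently because it tightens. Real remodelling could thus be dismissed.

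The next attempt should use a much looser sham, with the thread standing visibly off the eye's surface between its anchors. Pressure should be recorded weekly in all animals, awake and at a consistent hour. Before starting, the team should define an acceptable sham, say at least 80% of readings below 20 mmHg, and budget extra rats for those that miss the mark.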